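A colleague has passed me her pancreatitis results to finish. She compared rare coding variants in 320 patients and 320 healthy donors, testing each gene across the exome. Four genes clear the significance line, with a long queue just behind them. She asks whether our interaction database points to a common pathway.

In small rare-variant studies, many causal genes sit near the top yet miss significance. HotNet2 separates them from noise by their connections, but generally only if I supply them. Her four hits are therefore too few, whereas 50 or more could return mostly noise.

My rule will be to admit network genes at a false discovery rate below 0.5, falling back on the leading 20 whenever fewer than 20 qualify. That fallback is normal. Each admitted gene starts with a heat of −log p, and every other gene starts cold.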